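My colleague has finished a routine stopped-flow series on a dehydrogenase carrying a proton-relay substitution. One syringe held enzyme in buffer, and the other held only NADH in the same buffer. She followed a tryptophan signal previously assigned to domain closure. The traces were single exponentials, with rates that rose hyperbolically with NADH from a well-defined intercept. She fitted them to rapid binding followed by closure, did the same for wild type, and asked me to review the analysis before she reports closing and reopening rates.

Keep the analysis and report the constants from the two-step fit. A plateau in a relay mutant becomes suspect when the assay uses an additional ligand, such as pyrazole, to capture the closed enzyme. That ligand must deprotonate after binding, and the mutation can slow this first-order step until it sets the rate at any ligand concentration. Such assays call for comparing traps with different chemistry.

Her syringes contained just enzyme, NADH and buffer. No ternary complex forms, so there is no trap chemistry to mistake for closure, and a panel of traps would have nothing to correct.

The ordinary expression applies, with NADH in excess over sites:

k_obs = k_open + k_close[NADH]/(K_d + [NADH]).

Here K_d describes the initial open complex. The intercept gives reopening, and the plateau gives the sum of closing and reopening, so their difference is the closing constant. She should tabulate both constants with their uncertainties beside the wild-type values, and state the model, pH and temperature. The work is ready to write up.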